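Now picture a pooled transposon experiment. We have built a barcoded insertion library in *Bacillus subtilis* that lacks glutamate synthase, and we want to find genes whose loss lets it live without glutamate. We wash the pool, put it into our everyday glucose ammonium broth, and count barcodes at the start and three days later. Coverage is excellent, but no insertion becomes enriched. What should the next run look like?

Use the same library and give it far more ammonium. The right insertion may already be there, but it switches on an inefficient route, and everyday broth is formulated for the efficient enzyme we deleted. A barcode cannot rise unless its owner divides, however large the library. So split the pool among standard broth, 134 mM ammonium sulphate, added 74 mM urea, and both additions, then compare enrichment. Those amounts come from agar selections, so check wild-type growth in each broth. Any blank result applies only to the concentrations you tried.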